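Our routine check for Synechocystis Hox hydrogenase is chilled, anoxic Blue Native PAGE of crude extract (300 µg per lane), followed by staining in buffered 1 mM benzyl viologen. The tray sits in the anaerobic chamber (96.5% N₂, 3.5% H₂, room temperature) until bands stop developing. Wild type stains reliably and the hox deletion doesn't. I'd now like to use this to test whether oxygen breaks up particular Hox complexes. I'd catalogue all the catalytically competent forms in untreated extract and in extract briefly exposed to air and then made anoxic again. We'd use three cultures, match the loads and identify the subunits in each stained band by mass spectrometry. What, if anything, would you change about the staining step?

The deletion control establishes that the routine signal depends on Hox, and matched loads and three cultures support the comparison. Cataloguing every competent form asks more, however, because a missing band must now mean something.

The dye is unlikely to run short, since 1 mM benzyl viologen is ample for visible colour. Hydrogen is much scarcer. Pure H₂ dissolves to about 0.8 mM, so the chamber supplies at most about 28 µM, enough to reduce only around 6% of the dye without replenishment. The chamber holds plenty, but diffusion through a few millimetres of still liquid takes tens of minutes to hours. Strong bands could therefore deplete their surroundings, while scarce or low-affinity forms stain too slowly to see.

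Would waiting compensate? At pH 7, 3.5% H₂ gives a potential near −370 mV, about 43 mV less reducing than pure H₂ and close to the dye's midpoint. Higher pH helps, but the reduced dye also diffuses away and is reoxidised by trace oxygen. Bands can thus stop developing because production balances loss, with weak forms still invisible.

This matters most for the air-exposed extract. Oxygen-inactivated Hox needs reductive reactivation, which removing oxygen alone does not guarantee. An intact complex that reactivates slowly under dilute hydrogen could appear to have been broken up. Reliable wild-type staining shows only that the dominant forms are detectable, and mass spectrometry of stained bands cannot recover those missed. Whether any are being missed is unmeasured, but that risk bears directly on the conclusion.

I would keep the dye and stain in H₂-saturated buffer, gently agitated in a sealed vessel under 100% H₂, with treated and untreated lanes together until development ends. If a band still disappears, analyse the corresponding unstained position by mass spectrometry before concluding that the complex has dissociated.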